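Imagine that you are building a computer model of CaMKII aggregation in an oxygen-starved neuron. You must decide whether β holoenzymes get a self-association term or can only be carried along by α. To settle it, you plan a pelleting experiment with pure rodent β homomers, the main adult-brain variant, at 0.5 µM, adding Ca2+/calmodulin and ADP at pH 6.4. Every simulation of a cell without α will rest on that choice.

Now, if you borrow the α protocol and spin at 16,000 × g, you will see almost no induced pellet, and you will be tempted to set that term to zero. Your model will then say that β cannot cluster alone. Yet it does cluster, weakly, in cultured hippocampal neurons without α. And your purified reaction, spun at 100,000 × g, shows a clear induced increase.

So here is what you do. Pre-clear the stock for 45 min at 100,000 × g in the cold. Induce for five minutes at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP. Make EGTA controls without inducers, at pH 7.4 and 6.4. Give every tube 30 min at 100,000 × g and 4 °C, blot both fractions, and compare induced with control. Bring α along, with parallel low-speed tubes, and you will find β the weaker responder at both forces.

Should you give β smaller clusters in the model? That is only a possible explanation, so don't fix a size from these blots. Use the high-speed result, and give β its own, weaker self-association term.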